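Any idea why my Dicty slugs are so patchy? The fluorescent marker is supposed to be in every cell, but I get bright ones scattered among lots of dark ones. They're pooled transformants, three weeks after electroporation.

The likeliest cause is the pool itself. Transformants carry very different plasmid copy numbers, and many make enough resistance protein to survive without making enough marker to see. Those cells mix in the slug, giving just this scattered pattern.

The quickest test is to examine growing cells beside the untransformed parent, by microscopy or flow cytometry, and compare them with cells from dissociated slugs.

1. If growing cells are already patchy, it's probably copy number variation. With an integrating vector, clone by limiting dilution or on a bacterial lawn, screen 12 to 24 clones, and keep two or three that are evenly bright and develop normally. With an extrachromosomal vector, variation returns even after cloning, so sorting shortly before development helps more.

2. If the dark fraction grows with passage, suspect weak selection or a marker that slows growth. Use fresh drug, typically 10 to 20 µg/ml G418 or 25 to 50 µg/ml hygromycin in axenic medium, right up to starvation, and confirm that it kills the parent. Choose moderately bright cells, as the brightest may be outgrown.

3. If growing cells are uniform but slug cells are mostly dark, the marker is fading during development. Even act15 activity declines later on, and fluorescent proteins differ in how well they persist. mNeonGreen, alone or at the end of a fusion, can go dark in most slug cells, possibly because its free C-terminus triggers degradation. This may not hold everywhere, so if that's your marker, compare it with the yellow protein Achilles in the same vector before making a knock-in. You can also try a codon-optimized GFP or mCherry construct already proven in slugs. Bright cells concentrated at the front or back would instead suggest cell type bias or sorting.

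Check the dark cells with a longer exposure too, since settings chosen for the brightest cells can make decent expression look like none.

If you need every cell labeled evenly, I'd go straight to a single-copy knock-in at the act5 locus, or request such a strain from the Dicty Stock Center. It may be dimmer than your best cells, but will be much more uniform. Freeze good clones early, and keep some of this pool, because scattered bright cells are excellent for tracking.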